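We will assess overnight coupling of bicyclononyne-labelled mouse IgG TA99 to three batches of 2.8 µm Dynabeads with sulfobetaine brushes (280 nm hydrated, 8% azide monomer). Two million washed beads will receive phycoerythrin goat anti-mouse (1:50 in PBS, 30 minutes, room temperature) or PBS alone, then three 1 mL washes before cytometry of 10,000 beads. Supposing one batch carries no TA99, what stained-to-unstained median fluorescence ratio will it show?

A batch carrying no TA99 should give a stained-to-unstained median ratio close to 1, roughly 1 to 1.5. Dynabeads have appreciable autofluorescence in the phycoerythrin channel, so both samples will have a measurable baseline, and without mouse IgG the secondary antibody has no specific target.

Nonspecific sticking of the secondary could raise the ratio, and the PBS-only sample would not account for it. To mimic coupling, however, a substantial amount would have to remain on most of the beads. A hydrated sulfobetaine brush 280 nm thick strongly resists protein adsorption and should keep the bulky antibody conjugate away from the underlying surface. With only 8% azide monomer, the brush remains overwhelmingly zwitterionic, and the azides cannot couple to a secondary that has no strained alkyne. Three 1 mL washes will also dilute free conjugate by roughly ten thousandfold or more. Any occasional damaged or aggregated beads may produce a bright tail, but will barely move the median of 10,000 events.

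We will therefore gate on single beads, keep the detector settings fixed, and compare each stained batch with its own unstained sample. Successful coupling should shift the whole population clearly upwards, by severalfold or more. A batch whose two histograms nearly overlap will be read as carrying no detectable TA99.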